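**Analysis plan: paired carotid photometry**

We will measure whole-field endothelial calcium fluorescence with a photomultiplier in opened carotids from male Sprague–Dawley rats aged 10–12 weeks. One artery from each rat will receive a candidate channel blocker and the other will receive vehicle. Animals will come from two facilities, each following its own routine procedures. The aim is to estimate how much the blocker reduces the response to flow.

The conventional rule admits every artery that responds to acetylcholine, but this also admits arteries that have lost their flow response. Euthanasia with Pentoject almost abolishes flow-evoked Ca²⁺ signalling in these carotids while most cells remain responsive to acetylcholine. The loss is in the tissue, so it affects photometry just as it does imaging. Pairing cannot remove it, since both arteries would have almost nothing to inhibit and an effective blocker would appear inactive.

Eligibility will therefore depend first on euthanasia. Both facilities will use approved CO₂ overdose and document it for each rat. Euthatal at 200 mg/kg intraperitoneally preserves the response and will be the only permitted substitute. Animals given Pentoject, or recorded only as receiving "pentobarbital", will be excluded regardless of washing or viability.

Each artery will receive flow and then 100 nM acetylcholine in saline containing 2 mM pyruvate. The vehicle artery must respond to both. For eligible rats, we will report the mean paired difference in peak flow-evoked ΔF/F₀, blocker minus vehicle, with its 95% confidence interval.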